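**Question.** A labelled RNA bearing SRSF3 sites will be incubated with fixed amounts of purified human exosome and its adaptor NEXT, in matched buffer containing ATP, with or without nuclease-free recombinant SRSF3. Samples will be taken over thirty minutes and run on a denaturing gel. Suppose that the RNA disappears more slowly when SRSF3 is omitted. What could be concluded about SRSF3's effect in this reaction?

**Model answer.** A contaminating ribonuclease would be the usual suspect, but the SRSF3 preparation is nuclease-free. The design also resembles a depletion experiment, in which taking out one component can lower others and so magnify its apparent importance. Knocking down SRSF3 in HeLa cells, for example, reduces the NEXT proteins RBM7, ZCCHC8 and MTR4, and may stabilize even its bound transcripts by that route.

For this to happen, the supply of decay factors must depend on SRSF3. Here they are pipetted in equal amounts, and no cell is making or turning them over. Leaving out SRSF3 leaves their supply unchanged.

The straightforward reading therefore holds: SRSF3 accelerates degradation of this RNA by the purified machinery. Fit the loss of full-length RNA in each condition, and report the ratio of rates as its effect in this reaction.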